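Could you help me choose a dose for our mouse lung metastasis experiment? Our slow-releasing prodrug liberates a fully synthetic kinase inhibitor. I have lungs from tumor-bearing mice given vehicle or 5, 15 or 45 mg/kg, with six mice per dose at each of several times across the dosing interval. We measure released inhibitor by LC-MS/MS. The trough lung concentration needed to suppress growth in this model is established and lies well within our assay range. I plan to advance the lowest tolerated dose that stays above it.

Your analyte is a synthetic inhibitor that mice cannot make, so whatever you measure in the lung came from your dose. Tissue levels become a poor basis for selection when a large endogenous pool hides a small delivered amount, as can happen with carbon monoxide prodrugs. You have no such pool, and you already know what concentration goes with response in this model. Go ahead with your plan.

1. Write down the acceptance rule before running the samples. A sensible one requires the lower 95% confidence limit of the geometric mean trough concentration to exceed your established target.

2. Prepare calibrators and quality controls in blank lung homogenate, with an internal standard. Run the vehicle lungs to check for interference, and put blanks after high standards to check carryover.

3. Process the samples cold, and confirm with prodrug-spiked homogenate that inhibitor isn't released during extraction. Use the same perfusion procedure and concentration basis, total or unbound, that was used to set the target.

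4. Plot concentration against time for each dose. At the end of the dosing interval, calculate the mean and confidence interval of the log concentrations, then transform them back. Look at individual mice too, so that a good average doesn't conceal underexposed animals.

5. Check body weight and clinical signs under the intended repeated schedule, using your approved welfare limits. Exclude any dose that fails.

6. Advance the lowest remaining dose that meets the concentration rule. If none does, use the time course to judge whether a shorter interval would maintain the trough, and measure that schedule directly.

With passing quality controls, a low lung reading here really does mean inadequate exposure at that time. You don't need a separate tumor response pilot to choose among these doses. Proceed to the main efficacy experiment with its normal controls.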